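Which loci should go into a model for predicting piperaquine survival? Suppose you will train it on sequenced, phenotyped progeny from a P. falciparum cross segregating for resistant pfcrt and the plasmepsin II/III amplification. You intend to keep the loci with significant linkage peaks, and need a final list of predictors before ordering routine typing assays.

Count plasmepsin copies in every phenotyped offspring before dropping any predictor, dividing repeat-unit read depth by single-copy flanking depth. Then regress survival on copies within each pfcrt genotype, with confidence intervals. Offspring often keep the amplified parent's markers while carrying fewer copies, and a linkage scan can miss the array even though extra copies reduce sensitivity alongside resistant pfcrt. Selecting by peaks could therefore discard a real predictor. Build the model with pfcrt and a separate copy slope for each background, and order a quantitative PCR assay for the array.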